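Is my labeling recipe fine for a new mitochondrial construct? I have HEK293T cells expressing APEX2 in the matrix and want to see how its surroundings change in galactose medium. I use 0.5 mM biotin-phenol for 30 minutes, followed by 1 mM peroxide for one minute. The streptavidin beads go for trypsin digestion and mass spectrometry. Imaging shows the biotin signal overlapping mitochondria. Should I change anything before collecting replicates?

**Best answer:** Keep your recipe. The 0.5 mM dose becomes a handicap when you are recovering RNA. In that case, 5 mM biotin-aniline improves yield while preserving spatial specificity, whereas 5 mM biotin-phenol adds off-target transcripts. Your beads are going into trypsin and a mass spectrometer, so you are measuring proteins, which is exactly what 0.5 mM biotin-phenol and a one-minute pulse were established for. Label the glucose and galactose cultures identically, quench promptly, include your normal negative controls and go ahead with the replicates.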